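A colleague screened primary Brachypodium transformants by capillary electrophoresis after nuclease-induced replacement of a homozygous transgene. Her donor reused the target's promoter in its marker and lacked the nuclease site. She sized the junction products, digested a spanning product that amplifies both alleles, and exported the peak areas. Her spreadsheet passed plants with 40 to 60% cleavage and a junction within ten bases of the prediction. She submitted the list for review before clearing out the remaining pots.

Keep the pots, because both filters can reject the best candidates.

Precise sizing cannot tell where a junction lies. This donor can recombine with itself, integrate randomly and give exactly the expected peak. Half cleavage can likewise come from an ordinary mutation or from altered tissue that never contributes to seed.

Map the primers against the full construct and confirm complete digestion of the starting line. Then sort by cut peak area divided by total area. Plants near zero with any junction peak belong at the top, since losing both sites probably marks the strong, early cutting that favors heritable replacement. Remove the upper size limit, because a targeted allele can gain length through end joining at one border. The present selections should fill spare places.

This order is only thinly supported, and resistant plants may carry just mutations. Self the candidates and test about twelve offspring each for junction retention, absence of the original allele and a purely donor-derived spanning product. Finish with blots and long-range PCR covering both ends.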